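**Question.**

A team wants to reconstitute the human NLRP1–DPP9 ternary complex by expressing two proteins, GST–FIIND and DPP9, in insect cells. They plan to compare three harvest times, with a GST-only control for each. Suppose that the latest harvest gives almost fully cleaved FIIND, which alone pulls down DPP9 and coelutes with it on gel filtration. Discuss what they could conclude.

**Model answer.** Nonspecific sticking is the familiar objection, but the GST-only control addresses it. The real weakness is that intermediate achievements are being scored in place of the endpoint. A process can clear its easy stages and still stop short, so such scoring exaggerates success. Hormone-deficient fly larvae fed cholesterol, for example, may manage one moult, probably through residual enzyme activity, and be counted as rescued although they then stall.

Cleavage and coelution are the first moult here. The endpoint requires an additional, free UPA subdomain with its N-terminus in DPP9's active site. The team could conclude that FIIND is processed and binds DPP9, but claiming ternary assembly would risk mislabelling a binary complex.

Cleaved FIIND remains a tight particle, melting near 70 °C. In cells, UPA release depends on degradation of NLRP1's N-terminal portion, so even complete cleavage can supply too little. Because findings differ between laboratories, the team should test this directly.

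They should make another preparation with a third virus encoding SUMO fused directly to UPA at residue 1213, then compare both by SEC–MALS at 0.5–1 mg/ml. Binary complex should dissociate, leaving DPP9 dimer at 190–200 kDa. A leading peak of 250–265 kDa, fitted separately, would support ternary assembly.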